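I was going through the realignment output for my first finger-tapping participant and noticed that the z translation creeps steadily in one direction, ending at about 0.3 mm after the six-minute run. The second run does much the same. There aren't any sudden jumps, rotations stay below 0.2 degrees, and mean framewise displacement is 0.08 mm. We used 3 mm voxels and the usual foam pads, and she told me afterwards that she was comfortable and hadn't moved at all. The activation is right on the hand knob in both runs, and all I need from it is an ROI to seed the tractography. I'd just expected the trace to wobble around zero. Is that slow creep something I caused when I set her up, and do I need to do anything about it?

Nothing is wrong, and you set her up well. A steady 0.3 mm creep is usually scanner drift: the gradients warm up, the resonance frequency shifts, and the image appears to move. Her head settling into the foam can contribute too, and she wouldn't feel either. The trace shows position relative to a reference volume, so it needn't wobble around zero.

The shift is a tenth of a voxel, realignment has already corrected it, and the usual high-pass filter handles any slow signal change left over.

Go ahead and make your ROI. Check its registration to the distortion-corrected diffusion data, and extend it 2 to 3 mm into the white matter beneath the hand knob, without crossing the central sulcus, since streamlines seeded purely in grey matter often stop early.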